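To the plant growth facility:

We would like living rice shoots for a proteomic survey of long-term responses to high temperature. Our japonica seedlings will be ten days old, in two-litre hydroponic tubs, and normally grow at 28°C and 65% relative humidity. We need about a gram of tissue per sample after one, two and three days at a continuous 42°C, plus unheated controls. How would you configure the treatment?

Reply from the facility: You intend to attribute everything that changes over several days to temperature, but heating air also increases its pull on water. Once that pull exceeds what an organism can take in, a second stress develops, even with water all around its base.

At your usual humidity, the vapor pressure deficit would be 2.9 kPa for heated plants against 1.3 for controls. The later samples would probably contain drought responses and dying tissue, which would enter your list as effects of temperature.

We suggest heating half the tubs in near-saturated air and half at 65%, each with controls at the matching humidity and with daily replenishment. Submerged roots don't prevent lethal shoot dehydration in seedlings like these. Humid air should keep more alive despite suppressing evaporative cooling, probably by reducing water loss. That expectation rests on little more than one cultivar, so pilot yours first.

We will log leaf temperatures. At each harvest, weigh spare leaves fresh, after soaking overnight, and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). Proteins that respond mainly in the drier chamber, as this value falls, are candidates for dehydration responses. Those responding at both humidities are your stronger candidates for heat itself.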